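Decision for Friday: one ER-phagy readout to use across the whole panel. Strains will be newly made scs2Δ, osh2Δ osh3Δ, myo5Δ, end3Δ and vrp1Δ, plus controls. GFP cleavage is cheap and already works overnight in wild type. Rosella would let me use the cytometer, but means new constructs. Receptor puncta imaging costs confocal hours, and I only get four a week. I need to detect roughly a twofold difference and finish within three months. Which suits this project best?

If one readout must cover everything, image Atg11 colocalization with Atg40 at three hours. Fresh end3Δ, and probably vrp1Δ, are likely to die in overnight rapamycin, confounding both cleavage and Rosella. Healthy collection copies may be suppressed, so they are no guide. Degradation is too slow to simply blot early.

- Make the deletions in one parent carrying both tags, so every strain has the same reporters. Start osh2Δ osh3Δ, end3Δ and vrp1Δ first, and keep two verified isolates of each.
- Survival is uncertain, so stain fresh strains with propidium iodide at 3 and 16 hours. If all survive overnight, use cleavage throughout.
- If they die, deplete acutely with auxin degrons (End3 together with Pan1), which are worth building in parallel. Give 250 µM auxin 90 minutes before rapamycin, confirm depletion, and include vehicle and no-degron controls.
- Add 200 ng/mL rapamycin in log phase and score the percentage of Atg11 puncta with Atg40 at zero and three hours. Expect about a threefold rise in wild type, and pilot whether you can resolve twofold within your confocal hours.

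Puncta show recruitment rather than degradation, and can increase when the pathway is blocked, so back them with overnight GFP cleavage in the three milder mutants.

- Sec63-GFP reports on general ER, while Rtn1-GFP favors cortical ER, which is relevant here.
- Include wild type on every gel, with atg40Δ as the receptor control and atg1Δ or pep4Δ for background.
- Harvest at 16 hours, and pilot 8 hours because a plateau can hide a delay.
- Make TCA extracts from 2 to 5 OD units and report free GFP divided by free plus full-length GFP. Check linearity with a lysate dilution series, as saturation easily hides a twofold effect.
- Plan four independent experiments with untreated samples, and compare ratios on a log scale.

Grow the whole panel at 25°C if end3Δ and vrp1Δ struggle at 30°C, since both are temperature sensitive, and freeze them promptly to limit suppressors. A normal myo5Δ result may only reflect cover by Myo3. For any hits, run GFP-Atg8 cleavage or Pho8Δ60 to exclude a general autophagy defect.

Rosella suits dozens of viable strains, or replaces noisy blots, but needs validation and depends on vacuolar pH. Allow roughly five weeks for strains, six for imaging with blots alongside, and the remainder for follow-up.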